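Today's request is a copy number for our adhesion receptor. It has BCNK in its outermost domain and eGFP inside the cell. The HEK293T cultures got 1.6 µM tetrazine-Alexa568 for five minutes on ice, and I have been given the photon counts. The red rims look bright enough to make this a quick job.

Those rims may represent just one receptor in five. Unlike in solution, labeling on cells surges for a minute or two, then creeps. Pushing time, temperature or dose gains me little, and dose can hurt the cells. I will instead calibrate the molecular brightness B of eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy at matching settings. Then I will take N = mean membrane counts / (dwell time × B), and my labeled fraction is N(dye)/[N(eGFP)/0.8]. Reports elsewhere conflict, so this also tests whether the shortfall applies to us.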